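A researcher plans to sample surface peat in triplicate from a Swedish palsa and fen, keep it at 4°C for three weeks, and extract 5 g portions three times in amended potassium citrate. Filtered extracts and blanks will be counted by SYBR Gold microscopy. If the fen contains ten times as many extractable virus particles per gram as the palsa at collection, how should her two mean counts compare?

Let's follow a virus particle out of the ground. It sits in a water film or clings to organic matter in peat that is cold for most of the year. After sampling, it spends three weeks in the same material at 4°C. It never freezes, so ice damage does not arise, and the temperature is well within its normal experience.

Its surroundings do stay alive. Enzymes may break down its capsid, while nearby hosts slowly release new particles, and the wet fen peat may meet more oxygen than usual. Could that change our comparison? Cold slows both production and decay, and attachment to peat offers some protection. Our particle also need not remain infectious, since SYBR Gold only needs it to retain enough nucleic acid to show as a dot. Any proportional loss shared by both soils cancels. To erase a tenfold difference, one soil would have to shift tenfold relative to the other, whereas drift of roughly tens of percent is more plausible here. Even a 30% loss confined to the fen would leave a sevenfold difference.

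Next, citrate buffer loosens the particle from the peat, with three rounds giving it repeated chances to leave. Some particles remain stuck, and the two peats may hold them differently, but we were asked about extractable particles, so that difference is already in the premise. After filtration, it is stained and counted. Humic material can add haze, and the blanks only reveal reagent background, but with suitably diluted extracts and distinct dots we have no particular reason to expect a severalfold bias.

We should therefore expect her fen mean to be roughly ten times her palsa mean, using the same per-gram basis and correcting for blanks and dilution. Refrigeration may shift the absolute counts somewhat, but the contrast should survive.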